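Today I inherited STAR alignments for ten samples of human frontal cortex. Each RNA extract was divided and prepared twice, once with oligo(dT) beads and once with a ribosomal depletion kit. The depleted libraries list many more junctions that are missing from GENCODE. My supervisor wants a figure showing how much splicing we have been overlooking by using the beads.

Depletion retains intronic RNA full of repeats, and STAR may fit an imperfect unspliced read by splitting it between neighboring copies. I should expect roughly five to eight times the share of such false spliced alignments that the beads give. Motif, overhang and recurrence filters can all pass them. I will therefore run EASTR on every library to flag junctions with similar, multicopy flanks, remove their alignments, and plot flagged fractions beside recounted distinct junctions. Only the remaining excess is a candidate for overlooked splicing, and it still needs validation.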